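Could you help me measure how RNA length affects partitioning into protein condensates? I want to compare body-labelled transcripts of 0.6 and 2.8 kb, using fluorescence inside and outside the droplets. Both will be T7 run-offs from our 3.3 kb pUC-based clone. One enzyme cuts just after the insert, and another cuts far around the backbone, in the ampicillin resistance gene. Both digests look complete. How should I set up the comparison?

Rebuild the long template first, so that its transcribed region contains no replication origin. On your map, trace from the T7 start toward the distant cut. That route very probably crosses the pUC origin, which can act as an unmarked terminator and release roughly half of the transcripts early, however complete the digest. Your fluorescence ratio would then blend two lengths and could conceal a real length effect.

Subtract the distance to the beginning of the origin from 2.8 kb. Insert at least that much extra DNA ahead of the origin, with a unique cut site at 2.8 kb, and make sure there is still just one T7 promoter. Termination strength is not well established across constructs, and the added DNA could have stops too, so require a single band from a DNase-treated pilot on a denaturing gel.

Then compare the RNAs at equal nucleotide concentration and labelling density, holding protein and salt constant. Calculate background-corrected inside-to-outside ratios across independent preparations. Repeat with an unrelated sequence to distinguish length from composition.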